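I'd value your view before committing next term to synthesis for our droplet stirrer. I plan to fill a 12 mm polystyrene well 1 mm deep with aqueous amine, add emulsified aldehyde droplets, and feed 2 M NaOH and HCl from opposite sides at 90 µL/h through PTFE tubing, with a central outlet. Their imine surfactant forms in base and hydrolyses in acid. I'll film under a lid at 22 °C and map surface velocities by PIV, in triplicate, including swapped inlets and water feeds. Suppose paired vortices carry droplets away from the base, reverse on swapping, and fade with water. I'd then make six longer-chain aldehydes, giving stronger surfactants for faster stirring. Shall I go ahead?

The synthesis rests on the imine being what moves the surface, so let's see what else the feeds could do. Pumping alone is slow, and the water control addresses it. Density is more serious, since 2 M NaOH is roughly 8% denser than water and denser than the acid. Would anything we plan to observe distinguish that from surfactant-driven flow? Swapping the inlets reverses the density gradient along with the chemistry, and water removes both. That leaves only direction. One overturning cell would carry the surface towards the denser base, but two sinking feeds in a round well with a central drain need not form one cell. Meanwhile, contrasts of several percent over a millimetre's depth could drive flow up to hundreds of times faster than pumping.

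We therefore risk crediting the imine with vortices that the feeds make by themselves. Buoyancy is a plausible cause, though heat and salt gradients could contribute. The imine might change how droplets gather while they simply ride that current, and longer tails would then offer little extra speed.

I would postpone the six aldehydes and omit each precursor in turn, keeping both 2 M feeds running and using matched inert tracers. We should score circulation speed separately from droplet clustering, and begin synthesis only if the complete mixture circulates clearly faster than both controls.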